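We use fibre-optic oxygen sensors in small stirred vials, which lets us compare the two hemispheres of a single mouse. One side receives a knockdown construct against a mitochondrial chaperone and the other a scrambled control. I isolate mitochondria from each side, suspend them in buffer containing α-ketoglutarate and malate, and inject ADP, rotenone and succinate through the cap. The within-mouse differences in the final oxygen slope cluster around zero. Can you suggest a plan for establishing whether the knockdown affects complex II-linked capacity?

Your first priority is to put glutamate in the buffer in place of α-ketoglutarate. Pairing hemispheres controls for variation between mice, but it cannot remove an inhibition present in both vials.

The suspected inhibitor is oxaloacetate, which binds tightly to succinate dehydrogenase. Although rotenone curbs its production from malate, this reaction carries on:

glutamate + oxaloacetate ⇌ α-ketoglutarate + aspartate

Your buffer pushes it to the left. Whatever sensor you use, you could be losing roughly 40% or more of the succinate rate, along with any sign of a moderate knockdown effect. Here is what I would do.

1. Suspend mitochondria from each side with 10 mM glutamate and 2 mM malate. Inject 2 mM ADP and 10 mM pyruvate, as final concentrations, and take the complex I-linked slope.
2. Bring rotenone to about 1.5 µM and then succinate to 10 mM. Use the steady slope for your paired comparison, after checking the doses by titration in your vials.
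3. Inject atractyloside to measure non-phosphorylating respiration. Examine both absolute slopes as well as their ratio, which can miss a parallel decline.
4. Run another aliquot from each hemisphere in the old buffer. Suppression equals 1 − (old-buffer succinate rate / glutamate-buffer succinate rate). See whether the difference between sides depends on the buffer. Knockdown might alter suppression, so a uniform adjustment is unsafe.
5. Seek the same answer with glutamate present and succinate injected before rotenone.
6. If a deficit emerges, test its selectivity. Complex I-linked and complex IV rates should hold steady while the ratio of complex I-linked to complex II-linked respiration rises. Implicating succinate dehydrogenase itself takes a direct enzyme assay.

The evidence behind this advice is sparse, and your hemispheres may still match. For now, present your slopes as succinate-supported respiration in α-ketoglutarate, malate and rotenone, acknowledging that inhibition may have obscured an effect.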